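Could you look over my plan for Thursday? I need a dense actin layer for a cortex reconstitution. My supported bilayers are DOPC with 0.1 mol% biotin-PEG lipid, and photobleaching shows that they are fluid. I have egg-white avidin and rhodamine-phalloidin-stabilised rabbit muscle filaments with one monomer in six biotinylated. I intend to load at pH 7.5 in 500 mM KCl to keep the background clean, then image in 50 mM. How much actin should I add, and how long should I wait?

Change the loading buffer to 50 mM KCl first, because 500 mM risks a sparse layer. Avidin is positively charged at your pH and draws negatively charged actin towards the membrane. Salt screens that attraction, and biotin's high affinity is no help until a filament reaches a binding pocket. Expect dense coverage within minutes at 50 mM and very little near 1 M. This guidance is largely qualitative and less certain in between, so run a short salt series with blocked controls if you ever need 500 mM.

For Thursday, proceed as follows.

1. Saturate two bilayers with avidin and rinse away the excess. Block one with free biotin, then equilibrate both in 50 mM KCl.
2. Add filaments to both with a cut tip, aiming for 10–100 nM actin in the chamber. Concentrated additions tend to leave tangles.
3. Wait about ten minutes and repeat until the unblocked surface stops gaining filaments, usually after two to five additions.
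4. Rinse with five to ten chamber volumes of the loading buffer.
5. Inspect in TIRF and widefield. Fully attached filaments are stationary lines in TIRF. Dots may be filaments caught at one point, which you will see waving in widefield. Hovering above a dense layer means saturation. If they hover above bare membrane, check for excess salt before adding more actin.
6. Compare the chambers in your final imaging buffer, and confirm that the layer stays attached.

The blocked chamber matters because low salt also lets actin cling to avidin by charge alone. Dense coverage therefore cannot establish attachment through biotin. If that chamber retains many filaments, switch to neutravidin, which loads in about ten minutes at either 50 mM or 1 M KCl. Should you borrow native streptavidin instead, load at 0.5–1 M, since it is acidic and repels actin at low salt.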